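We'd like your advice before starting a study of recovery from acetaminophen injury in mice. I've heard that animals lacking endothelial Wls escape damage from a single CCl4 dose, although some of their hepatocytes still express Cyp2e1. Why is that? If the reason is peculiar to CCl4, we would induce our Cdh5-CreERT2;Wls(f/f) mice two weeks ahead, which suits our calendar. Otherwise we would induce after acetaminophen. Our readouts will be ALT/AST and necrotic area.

The reason isn't known. The remaining Cyp2e1-positive cells may activate too little CCl4 to die, but that has not been demonstrated. What is clear is that staining does not guarantee death: even in normal liver, one or two positive layers survive at the outer margin of CCl4 necrosis.

None of this tells us whether the protection extends to acetaminophen, so choose the schedule that doesn't depend on the answer, and induce afterwards.

Give acetaminophen to mutants and Cre-only littermates that have had no tamoxifen. As a first schedule to try, follow it with 250 mg/kg intraperitoneal tamoxifen once a day for three days. Start with roughly three mice of each genotype and a few mutants given vehicle in place of acetaminophen. Compare ALT/AST on days 1 and 2, along with your usual earlier bleed, and measure necrosis on day 2. A mismatch would mean that later differences could reflect starting damage as well as recovery.

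When the injury matches, run the full study in that order, with vehicle controls for both genotypes.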